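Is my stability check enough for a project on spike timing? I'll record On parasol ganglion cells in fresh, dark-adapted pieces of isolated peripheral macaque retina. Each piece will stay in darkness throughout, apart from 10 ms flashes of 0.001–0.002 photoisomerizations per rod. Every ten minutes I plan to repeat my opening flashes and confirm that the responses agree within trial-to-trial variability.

Yes, it is. Dark checks can mislead when background light comes between them. In On parasol cells of isolated peripheral macaque retina, the response per unit flash strength is slightly below its peak in darkness, and exposure to a background shrinks that dip, which can look like drift.

Your tissue sees only dim flashes, so no background exposure separates one check from the next. Repeating the same flash strengths in darkness compares like with like. Go ahead as planned, and keep the cells whose responses agree.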